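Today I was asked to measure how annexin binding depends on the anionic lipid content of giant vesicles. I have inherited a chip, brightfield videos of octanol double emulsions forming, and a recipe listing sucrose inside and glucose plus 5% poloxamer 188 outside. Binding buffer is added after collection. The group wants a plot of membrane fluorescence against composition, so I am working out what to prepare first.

My plot needs intact membranes, which junction videos cannot establish. I see no glycerol listed, so this much poloxamer could tear vesicles during oil separation. Since some labs inexplicably manage well and others lose almost all, I will first check a little of each composition for trapped dye, using labelled membranes. Rupture would send me to 0.1% w/v outside. Should separation then stall before I add salt, I can try confined flow around 1 mm/s, extra lipid, or 2,000 × g for a minute, though these are supported by only one setup. Extra negative charge might help too, but that is my experimental variable.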